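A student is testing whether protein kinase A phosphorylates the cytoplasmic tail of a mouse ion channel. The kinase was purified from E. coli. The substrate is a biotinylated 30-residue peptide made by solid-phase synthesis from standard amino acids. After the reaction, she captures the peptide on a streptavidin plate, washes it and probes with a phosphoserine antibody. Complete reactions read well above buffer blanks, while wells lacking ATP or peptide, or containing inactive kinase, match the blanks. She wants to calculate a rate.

Within the linear range, a well gives the signal S = B + k(P₀ + P), where B is the blank, k is the response per mole of phosphopeptide, P₀ is the amount phosphorylated beforehand and P is the amount newly phosphorylated.

The usual calculation takes P₀ as zero. That can fail for substrates expressed in E. coli, whose kinases can modify serine, threonine and tyrosine even in a eukaryotic protein with no kinase domain. Phosphatase may not clear this phosphate, so P₀ must then be measured in the same preparation.

This peptide, however, was assembled chemically from unphosphorylated amino acids, so P₀ = 0. Only the enzyme passed through bacteria, and the wells without peptide show that it contributes no signal. The expression therefore reduces to S = B + kP, giving P = (S − B)/k.

She should obtain k from phosphopeptide standards captured under the same conditions, convert her readings to P, and divide by the reaction time, using times over which product still accumulates linearly. Ordinary blank subtraction gives the right rate.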